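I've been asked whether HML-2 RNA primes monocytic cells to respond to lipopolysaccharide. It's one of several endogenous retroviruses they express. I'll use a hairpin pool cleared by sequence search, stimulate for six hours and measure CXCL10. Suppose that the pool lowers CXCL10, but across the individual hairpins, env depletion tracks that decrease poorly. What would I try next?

I'm expecting the outcome to follow one target, as though my tool altered nothing else. Any second action on the outcome gets folded into the answer. Enzymologists meet this with valinomycin, which should speed a charge-moving enzyme by removing membrane voltage, but can also slow it directly.

For me, the hidden variable could be RNA from other families. Its loss could deepen the CXCL10 decrease, and I'd wrongly charge it all to HML-2.

HML-2 hairpins can lower distant families they aren't predicted to recognise, possibly via interferon or NF-κB feedback. So before ordering replacements, I'll assay five expressed families, considering HERV9NC, HERV4 and HERVK3 first. Each hairpin gets tested before and after stimulation, with non-targeting and no-reverse-transcriptase controls. Any family that falls goes into my account of the priming.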